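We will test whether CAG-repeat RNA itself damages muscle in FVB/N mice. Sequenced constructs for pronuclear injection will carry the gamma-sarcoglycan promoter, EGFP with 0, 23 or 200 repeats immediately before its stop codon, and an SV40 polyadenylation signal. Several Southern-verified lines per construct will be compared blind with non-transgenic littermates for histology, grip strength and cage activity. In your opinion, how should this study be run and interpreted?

The position of your repeats determines what this study can show. Immediately before the stop codon, they lie inside the EGFP reading frame, so ordinary translation will add 23 or 200 glutamines, assuming the CAG frame. The other frames would give polyserine or polyalanine. Cryptic translation is a concern for untranslated repeats, but here the repeat protein would be the main product.

A 200-glutamine fusion is very likely to aggregate and could readily damage muscle itself. Weakness and abnormal histology confined to the 200-repeat lines would therefore fit protein toxicity at least as well as RNA toxicity. Neither the shorter repeats nor multiple lines would separate them, because RNA and protein tract lengths increase together.

I would rebuild before injecting, placing the repeats in the 3′ UTR, after the stop codon and before the polyadenylation signal, with upstream stops in all frames. Confirm repeat length in the mice, compare lines with similar transcript levels, and check that EGFP is of normal size. Because repeat-associated non-AUG translation remains possible, test soluble and insoluble muscle fractions for polyglutamine, polyserine and polyalanine. Length-dependent damage with nuclear RNA foci and no detectable repeat protein would then support RNA toxicity, which the present constructs cannot establish.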